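The dye AEDANS on a myosin essential light chain emits about 5 nm further to the blue when the chain is free than when it is bound to the myosin head. Heating labelled heads also shifts the emission blue, in a step. Such a step is usually read as burial of the dye, with dissociation expected to shift it red. Here that reasoning misleads, because release can also shift it blue.

Release is a possible cause of the step, since roughly half the light chain stays soluble when the heated heavy chain is spun down. However, the dye could instead become buried on light chains that stay with the denaturing heavy chain. The step does not need large aggregates, but burial could also occur in soluble complexes.

Before interpreting a blue step from a labelled subunit that can dissociate, run this check.

1. Remove unreacted dye, which can make a sample look redder. Record repeat spectra of the free subunit and unheated complex, matching label site, buffer and temperature. Also heat the free subunit alone.
2. If the free subunit is ever bluer than that complex, keep both release and burial open.
3. If it stays the same or redder throughout heating, release alone cannot explain the step. Look for burial or aggregation.

This check has been used on myosin heads, though without comparison against other methods. It shows only whether release could give a blue shift. Finding soluble light chain after spinning does not settle the cause either, because release and burial can occur together. Nor can spinning time release, because the heavy chain must aggregate first.

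The blue step is established for AEDANS in the C-terminal half of the LC1 light chain isoform on isolated skeletal myosin heads. The difference between free and bound spectra may vary with dye, site and protein, so check your own. Reading a blue shift as burial remains reasonable for a dye on a single-chain protein, which has no partner to lose. It is also reasonable for the tryptophans of the myosin motor domain, whose shift tracks that domain's unfolding.

When the free subunit is bluer, assign the step to release only if independent evidence shows that release matches its timing and accounts for its size. Otherwise, report it as a thermal change around the label, leaving both release and burial open.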